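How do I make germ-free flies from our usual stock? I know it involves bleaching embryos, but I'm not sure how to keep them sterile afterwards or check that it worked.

Bleach the embryos, transfer them to autoclaved food, and from then on open the vials only in a flow hood.

1. Autoclave food in plugged vials, along with water, mesh baskets and brushes. Add heat-sensitive preservatives once the food has cooled somewhat.
2. Collect embryos on yeasted juice agar for under 16 hours. Rinse off the yeast and remove any larvae, whose guts protect bacteria from bleach.
3. In the hood, treat with fresh bleach diluted to about 2.5% hypochlorite for two to three minutes, rinse in 70% ethanol, then wash three times in sterile water.
4. Transfer 30 to 50 embryos per vial. Keep the vials in a clean box, and flip adults onto sterile food without using the shared CO2 pad.
5. Check each vial by homogenising five adults in sterile PBS and plating on MRS and LB at 30°C for three days. Untreated flies should give colonies and yours none. Discard any positive vials.
6. Confirm with 16S PCR alongside an extraction blank. Wolbachia survives bleaching and will give a band, so test your stock for it first.

Expect development to be a day or two slower, especially on low-yeast food. For controls, add your stock's bacteria back to some bleached embryos. Antibiotic food helps with long-term maintenance, but it affects the flies too, so I'd derive fresh batches for experiments.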